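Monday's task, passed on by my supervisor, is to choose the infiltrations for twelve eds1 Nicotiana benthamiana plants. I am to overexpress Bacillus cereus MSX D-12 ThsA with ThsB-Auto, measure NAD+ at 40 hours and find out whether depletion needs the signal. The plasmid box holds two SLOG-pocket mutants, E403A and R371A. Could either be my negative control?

In these leaves, both mutants deplete more NAD+ than wild type without any ThsB, and R371A kills tissue in about five days. If I treated either as switched off, I could wrongly conclude that the signal hardly matters. Any other pocket mutant would need comparing with unstimulated wild type in our plants before I trusted it.

What I need is to disable each catalytic activity while leaving its partner functional. I'll infiltrate catalytically dead ThsA N112A with ThsB-Auto, and wild-type ThsA with inactive ThsB-Auto E85Q, beside the active pair.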